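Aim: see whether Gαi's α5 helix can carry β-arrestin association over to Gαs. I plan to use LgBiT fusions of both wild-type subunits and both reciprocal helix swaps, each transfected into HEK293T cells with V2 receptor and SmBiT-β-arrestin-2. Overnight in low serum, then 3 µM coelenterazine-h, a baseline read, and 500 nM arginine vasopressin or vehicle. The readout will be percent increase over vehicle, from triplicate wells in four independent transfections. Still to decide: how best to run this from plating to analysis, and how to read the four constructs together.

Let's imagine that both wild types behaved and we still drew the wrong conclusion. One hidden step is chimera folding, since a broken protein could give a flat trace. Gα subunits share a conserved fold and generally tolerate C-terminal exchanges, so severe damage is not our default expectation. The reciprocal design also protects us, because misfolding would hardly create an agonist-dependent gain in Gαs. It matters chiefly if both chimeras are silent.

The other hidden step is that α5 contacts the receptor, so our swaps may change V2 coupling too. Could receptor proximity alone produce the signal? If it dominated, wild-type Gαs, V2's preferred partner, should respond strongly. A weak Gαs response beside a strong Gαi response would argue against that, although we still could not claim that the helix touches arrestin directly.

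We can run the plan as designed. We keep LgBiT at equivalent internal sites, leaving the C-terminus free, and transfect all four constructs in parallel with fixed DNA amounts. The next day we replate into coated white plates in low serum. After the overnight incubation, we change to warm assay buffer, equilibrate with coelenterazine-h for roughly 15 minutes, read baseline, add vasopressin or vehicle and follow for about 30 minutes. We divide each well by its baseline, calculate percent increase over its own construct's vehicle, and average triplicates over a preset window, giving four independent values. Raw baselines and a blot check expression.

We then compare each chimera with its parent, provided wild-type Gαi clearly exceeds Gαs. Gain in Gαs with loss in Gαi means that the helix carries the preference. Gain without loss means that it is sufficient but other Gαi regions also contribute. Loss without gain suggests that it is needed but insufficient, once we confirm that the chimeras function. If both resemble their parents, the determinant lies elsewhere.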